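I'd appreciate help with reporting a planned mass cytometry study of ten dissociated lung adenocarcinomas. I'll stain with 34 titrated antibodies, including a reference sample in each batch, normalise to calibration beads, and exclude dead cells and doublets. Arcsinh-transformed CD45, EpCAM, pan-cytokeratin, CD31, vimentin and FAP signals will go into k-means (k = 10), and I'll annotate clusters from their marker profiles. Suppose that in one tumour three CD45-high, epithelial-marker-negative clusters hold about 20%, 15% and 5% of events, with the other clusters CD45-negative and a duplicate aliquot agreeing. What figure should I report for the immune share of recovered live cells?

K-means can split one population arbitrarily or merge different ones, but that would affect this figure only if clusters mixed immune and non-immune cells substantially. CD45 usually separates these strongly, your three clusters are CD45-high and lack epithelial markers, and the remainder are CD45-negative. Dead cells and doublets are already excluded, and the duplicate aliquot supports repeatability. How the leukocytes are divided among those three clusters makes no difference once you add them together: 20% + 15% + 5%. For that tumour, report that CD45-positive immune cells make up about 40% of recovered live single cells.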